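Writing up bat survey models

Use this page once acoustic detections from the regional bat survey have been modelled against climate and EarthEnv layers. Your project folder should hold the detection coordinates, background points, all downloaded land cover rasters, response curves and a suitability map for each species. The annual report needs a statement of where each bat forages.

1. List each important class's response direction. EarthEnv blends cover with agreement between maps, so declines nearly everywhere may reflect disputed labels.
2. Save the per-pixel maximum of all land classes, even unused ones, leaving out open water. Conflicting labels pull this maximum down.
3. Display it beside suitability and compare detections against background, because there is no standard threshold.
4. Where good sites have low maxima, write "land cover uncertain" and hold back "avoids" or "forages along edges". Mosaics, ill-fitting classes and mapping mistakes look alike without independent observations.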